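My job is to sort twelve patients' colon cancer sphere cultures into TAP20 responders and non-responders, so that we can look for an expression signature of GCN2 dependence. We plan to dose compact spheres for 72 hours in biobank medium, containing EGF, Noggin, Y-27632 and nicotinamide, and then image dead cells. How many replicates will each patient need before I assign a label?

Before counting wells, I notice that all of them would contain an ingredient chosen to oppose the very outcome I'm scoring. Replication averages away scatter, but a shared brake on death acts again in every repeat. I could get excellent agreement on the wrong label.

Y-27632 can be that brake, and it could push responders into my non-responder group, blurring any signature. It can essentially erase the core killing that three days of GCN2 inhibition produces in ordinary rich medium. The mechanism is unknown and findings vary between labs, so I need to check our own cultures before fixing the replicate number.

The first wells therefore go to four arms per patient: vehicle and 5 µM TAP20, with and without Y-27632. I'll form spheres for three days, wash before dosing, and confirm that withdrawal preserves viability, size and compaction. I needn't starve them, since compact spheres make their own nutrient gradients.

TP53 status goes into the analysis, because mutants may survive regardless, and my signature could simply rediscover p53. For persistent negatives I'll verify blockade of starvation-induced ATF4. Glutamine restriction can't decide a label, since labs report both killing and protection by GCN2 inhibition there.

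I'll set replicate numbers from the scatter in core death in that four-arm pilot. Any negative tested only with Y-27632 stays labelled "sensitivity undetermined".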